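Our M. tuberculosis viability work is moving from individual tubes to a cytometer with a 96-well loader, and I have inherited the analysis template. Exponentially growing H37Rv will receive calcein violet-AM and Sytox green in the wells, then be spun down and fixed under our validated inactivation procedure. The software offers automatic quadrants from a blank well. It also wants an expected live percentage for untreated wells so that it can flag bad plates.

Healthy, dividing tubercle bacilli load calcein well and keep their staining pattern through pelleting and formaldehyde. I should therefore enter about 90–95% calcein-only, with no more than about 5% Sytox-only. Discounting that to two-thirds for handling losses would let faulty plates through.

I will also decline the automatic quadrants. A blank well lacks the faint Sytox signal of stained living cells, so its cutoff could push healthy events into the double-positive region on every plate.

My template needs over 95% of unstained events in the double-negative gate, which also gives me the calcein cutoff. Next I will stretch a live polygon along the Sytox axis until it holds the whole live cluster from an untreated well containing both dyes. A second polygon goes around stained, heat-killed cells.

The expected figures come from a single laboratory, so I will test our setup with single stains and wells containing 0, 25, 50, 75 and 100% killed cells. When a plate is flagged, gate placement and inoculum age will be my first checks.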